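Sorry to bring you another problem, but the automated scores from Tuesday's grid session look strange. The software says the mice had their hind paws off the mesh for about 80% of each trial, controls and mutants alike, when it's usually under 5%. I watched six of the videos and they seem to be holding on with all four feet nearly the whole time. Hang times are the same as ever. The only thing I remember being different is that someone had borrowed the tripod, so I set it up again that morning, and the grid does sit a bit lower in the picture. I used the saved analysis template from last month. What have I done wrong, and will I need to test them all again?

Almost certainly the template is still looking for the grid where it sat last month. With the mesh lower in the picture, paws that are gripping it fall outside the saved zone and count as off. It's an easy thing to miss, and you shouldn't need to retest any mice.

1. Open a Tuesday video with the template overlay showing and see whether the grid line or zone sits above the real mesh.
2. Save a copy of the template and redraw the zone. Redo the scale calibration and any cropping too, since the camera distance or tilt may have changed. Keep the other scoring rules the same.
3. Rerun the six videos you watched. If they drop to the usual few percent and the flagged moments are real releases, rerun the whole session.

If the zone already lines up, play a video with the tracking points showing. The new angle may be hiding the paws behind the wire or making the software follow something else. Adjusting the detection settings may fix that, and otherwise you can score the videos by hand, blind to genotype. Your hang times stand either way.

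For next time, tape the tripod's position on the floor, note its height, and check the overlay on a short clip before the first mouse.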